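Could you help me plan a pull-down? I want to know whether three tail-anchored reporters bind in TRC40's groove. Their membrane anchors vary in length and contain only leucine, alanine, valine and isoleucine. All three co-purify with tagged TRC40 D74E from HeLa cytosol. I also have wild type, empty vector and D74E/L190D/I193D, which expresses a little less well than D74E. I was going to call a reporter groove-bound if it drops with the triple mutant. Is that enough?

A quick comparison of raw bands could mistake lower recovery of your triple mutant for weaker binding. Correct for the amount of bait, and your design is sound.

The aspartate mutant can mislead when a transmembrane segment has a central histidine. Such proteins may stay bound, perhaps because the negative patch accommodates them, and they call for the opposite-charge mutant D74E/L190K/I193K. Your anchors contain only aliphatic residues, so that concern does not apply. Use the aspartate mutant as an ordinary loss-of-binding control.

1. Express each reporter with empty vector, wild type, D74E and D74E/L190D/I193D. Adjust the DNA amounts to bring the bait levels closer together, and check reporter levels in the inputs.
2. Prepare cytosol by ultracentrifugation and immunoprecipitate without detergent or crosslinker.
3. Blot for reporter and bait within the linear range of detection. Probe for emerin or Sec61β too, since either should fall strongly with the groove mutations.
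4. Divide reporter signal by bait signal, then divide the triple mutant's ratio by that of D74E. Repeat with independent transfections.
5. Call a reporter groove-bound if it exceeds the empty-vector background with D74E and drops reproducibly with the aspartates. If it does not drop while your control client does, leave it off the groove-bound list.
6. Confirm by immunofluorescence. A trapped reporter should look diffuse with D74E and wash out after digitonin treatment. The groove mutations should restore at least some membrane localization.

If you also want to know whether the reporters need this pathway, deplete TRC40 and WRB together and measure their levels in a separate experiment. Stable levels would suggest backup routes and would not undermine your binding result. Describe that result as groove-dependent association, because a pull-down alone does not demonstrate a targeting intermediate.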